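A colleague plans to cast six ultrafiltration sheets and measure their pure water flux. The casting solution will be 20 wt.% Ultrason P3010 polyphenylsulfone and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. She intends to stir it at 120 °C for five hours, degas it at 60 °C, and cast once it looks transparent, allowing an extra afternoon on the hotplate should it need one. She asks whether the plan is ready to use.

The extra afternoon will not help. This mixture demixes on heating and stays cloudy from room temperature to about 200 °C, but a cold spell clears it. She should finish dissolving and degassing, let the flask cool, seal it, and chill it to about −16 °C, trying overnight first. It should then return to 20–25 °C unopened and unheated. The clarity may be temporary, so she should cast as soon as she has confirmed it, with no further warming. Approve the plan with freezer time replacing the extra hotplate time.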